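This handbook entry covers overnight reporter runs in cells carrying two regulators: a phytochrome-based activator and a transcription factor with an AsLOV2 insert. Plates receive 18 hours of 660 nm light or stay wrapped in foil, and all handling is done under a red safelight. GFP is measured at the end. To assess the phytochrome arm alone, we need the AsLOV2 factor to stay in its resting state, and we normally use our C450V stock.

1. Keep using C450V, because resting AsLOV2 does not absorb 660 nm light. Trouble arises during hours of blue light, when this mutant can still switch tenfold or more and Q513L is the better first choice. These plates receive no blue light.
2. Compare its output with the parent factor's in darkness, because the mutation can lower baseline activity.
3. Confirm once, in cells lacking the phytochrome, that lit and wrapped plates match after background subtraction. Labs report mixed results with such mutants, so a local check is worthwhile.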